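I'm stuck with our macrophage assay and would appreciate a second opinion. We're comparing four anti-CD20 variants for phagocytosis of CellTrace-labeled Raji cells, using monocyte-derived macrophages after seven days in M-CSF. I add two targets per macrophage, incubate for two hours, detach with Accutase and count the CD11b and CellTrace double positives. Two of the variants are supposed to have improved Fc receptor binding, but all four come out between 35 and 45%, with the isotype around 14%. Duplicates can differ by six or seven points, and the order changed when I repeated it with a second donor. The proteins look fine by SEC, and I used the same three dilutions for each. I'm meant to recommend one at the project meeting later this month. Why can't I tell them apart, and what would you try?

My best bet is that all three dilutions are on the plateau. Better Fc receptor binding mostly lowers the concentration needed, often with little change in maximum uptake, and Raji cells carry plenty of CD20. Your window over isotype shows that the assay works, but with duplicates six or seven points apart, the changing order is probably noise. Look at your existing data: if the lowest dose gives about as much uptake as the highest, saturation is likely.

I'd next run eight fivefold dilutions from 10 µg/mL in triplicate, with all four variants on the same donor's cells. Compare EC50s relative to the parent antibody within each donor, aiming for three donors.

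The second possibility is that the assay doesn't depend on the receptor you improved. Afucosylation, for example, mainly improves FcγRIIIa binding, whereas M-CSF macrophages also use FcγRI and FcγRIIa. Check what the variants were designed for, and run a parallel titration with human IgG at a few mg/mL. This occupies FcγRI and supplies the competition found in blood, which can reveal hidden differences. Donor FcγRIIIa V158F and FcγRIIa H131R genotypes can also change the size of an advantage.

Third, the readout may be blurring things, because double positives include Raji cells stuck to the outside. Stain for CD19 after harvesting and exclude CD19-positive events, using a cytochalasin D control to check the gate. Look at the wells after Accutase too, since uneven recovery could explain your duplicates. Low-attachment plates help with that, and shortening the incubation to an hour may keep uptake from leveling off.

If the curves still overlap, try an FcγRIIIa reporter or NK cell killing assay for variants aimed at that receptor, or an FcγRIIa reporter for those aimed at IIa. At the meeting, recommend a variant on phagocytosis only if its advantage holds across donors. Otherwise, report them as indistinguishable in this assay and choose on the other functional data, stability and expression.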